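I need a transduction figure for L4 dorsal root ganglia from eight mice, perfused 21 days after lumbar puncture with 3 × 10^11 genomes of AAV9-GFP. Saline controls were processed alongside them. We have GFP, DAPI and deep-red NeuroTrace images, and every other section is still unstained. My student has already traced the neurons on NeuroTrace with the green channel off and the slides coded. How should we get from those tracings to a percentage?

Keep the tracings, but treat them as incomplete. At this dose, some of the greenest neurons can lack NeuroTrace, while others may have died and been replaced by satellite cells. Your tracings would reveal neither.

1. Set one GFP threshold from the saline ganglia. Call the number of traced neurons with visible nuclei N, and the positives among them P.
2. Lay the tracings over unsaturated GFP images. Count untraced positive cells with a neuron's size, shape and nucleus as A. List doubtful profiles separately.
3. Give both 100 × (P + A)/(N + A) and 100 × P/N for every mouse. The adjustment has not been validated, and your own counts will show whether the gap matters.
4. Record knots of small, crowded nuclei without counting them as neurons.
5. Stain the intervening sections with hematoxylin and eosin. Still blinded, grade them from normal, through excess mononuclear cells, to nodules replacing one or several neurons.

If there is damage, label the figure "percentage of surviving neurons transduced" and show the grades with it. Measuring how many neurons died would require stereology.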